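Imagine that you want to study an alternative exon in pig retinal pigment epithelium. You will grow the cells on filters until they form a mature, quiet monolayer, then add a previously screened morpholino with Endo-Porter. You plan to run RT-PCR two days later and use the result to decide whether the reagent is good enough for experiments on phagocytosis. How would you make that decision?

Notice that two-day deadline. In mature human retinal organoids, PROM1 exon 4 skipping grows for four weeks, so an early gel can tempt you to discard a good reagent or overdose it. Whether pig epithelium does likewise needs checking. Start at 10 µM with 6 µM Endo-Porter, and compare weekly dosing against one dose washed out at 48 hours, using matched controls and watching for toxicity. Sample replicates at weeks 1 and 4. Unless the first samples show enough skipping, keep dosing the weekly group and choose your schedule at week 4.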